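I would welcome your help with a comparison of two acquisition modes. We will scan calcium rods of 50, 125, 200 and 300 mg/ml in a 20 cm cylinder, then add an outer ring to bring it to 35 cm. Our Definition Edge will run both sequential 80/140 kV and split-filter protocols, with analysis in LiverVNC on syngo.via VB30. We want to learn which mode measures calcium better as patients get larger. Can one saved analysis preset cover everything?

Calcium's dual-energy ratio depends on both object size and acquisition mode, and it changes less with size than iodine's does. LiverVNC's built-in beam-hardening correction follows iodine, so it overcorrects your rods once the ring is on. Sequential concentrations fall short by around a fifth, and split-filter virtual non-calcium values can run to either limit of the scale. With one default preset, your comparison would be dominated by processing error.

Make four presets, all with that correction switched off. For each combination of diameter and mode, acquire a calibration scan, fit a line to the rods' low-energy HU against their high-energy HU, and save its slope as the ratio.

On your scanner, adding the ring should raise the sequential ratio from about 1.52 to 1.57 and lower the split-filter ratio from about 1.19 to 1.14. Those small steps matter. Using the wrong diameter's value shifts the densest rods by something like 60 HU in sequential mode and 200 HU in split-filter mode.

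Acquire fresh scans for the comparison itself, and process each with its own preset.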